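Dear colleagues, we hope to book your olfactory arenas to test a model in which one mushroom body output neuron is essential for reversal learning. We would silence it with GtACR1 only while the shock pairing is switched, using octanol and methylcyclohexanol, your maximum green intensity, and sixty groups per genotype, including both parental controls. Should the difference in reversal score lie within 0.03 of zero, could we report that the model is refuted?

We can host the work, but the design puts all of its precision at a single point on a scale of treatment strengths.

An error bar describes uncertainty at that point and says nothing about the rest of the scale. Choosing the top doesn't get around this, since behavior can respond to a slight interference with a circuit and appear untouched by a heavy one.

Reversal learning is a task in which this happens: silencing certain output neurons gives a phenotype at low light that is lost at maximum. Neither the explanation nor the prevalence is known. If your neuron is among them, sixty groups would lead you to dismiss its contribution with great confidence.

That result alone would therefore be inconclusive about the model. We suggest starting with fifteen groups per genotype at each of 1, 5, 20 and 100 percent, still lighting only the switched pairing. We will record irradiance, pulse frequency, duty cycle and duration. Compare the flies with parental controls at the same dose, correct for multiple comparisons, and test the interaction of genotype with dose, adding groups if the intervals remain wide. A reproducible effect in dim light would support a role for the neuron despite the bright-light null. To argue that it is unnecessary, you would need evidence of inhibition and negligible effects over the full range, with every dose reported.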